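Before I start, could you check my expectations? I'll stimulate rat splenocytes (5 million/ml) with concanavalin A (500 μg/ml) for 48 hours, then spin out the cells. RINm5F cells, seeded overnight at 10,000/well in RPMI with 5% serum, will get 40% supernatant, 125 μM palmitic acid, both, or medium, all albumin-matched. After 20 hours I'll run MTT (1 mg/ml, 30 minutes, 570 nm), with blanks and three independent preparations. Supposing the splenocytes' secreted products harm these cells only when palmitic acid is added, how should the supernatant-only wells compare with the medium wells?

I start with what the supernatant wells receive that the medium wells do not. Spinning removes splenocytes but leaves soluble concanavalin A. At 40% of 500 μg/ml, the RINm5F cells could receive up to 200 μg/ml, compared with the roughly 2–5 μg/ml commonly used to stimulate lymphocytes. Some will leave with the pellet or bind serum glycoproteins, but even 75% removal would leave 50 μg/ml.

Is that enough to matter? Concanavalin A binds and cross-links surface glycoproteins on many cell types, including insulin-producing cells. At tens to hundreds of micrograms per millilitre for 20 hours, it can alter adhesion, impair mitochondria and cause death. Each could change the MTT signal. Albumin matching and blanks do not cancel this, and all three preparations would reproduce it. Nor can I assume it subtracts out of the combined treatment, since lectin stress could itself sensitise cells to palmitate.

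I also wonder about spent medium, but with 60% fresh medium and only 10,000 cells seeded per well, nutrient depletion should be a much smaller effect.

So even if the secreted products are harmless alone, I expect the supernatant-only wells to read below the medium wells because of lectin carryover, by an amount that needs measuring. I would first check that 500 μg/ml is not a slip for 5, particularly as it may kill the splenocytes too. Then I would use a titrated mitogenic dose, or pulse and wash the splenocytes before collecting supernatant in fresh medium. Include concanavalin A medium incubated for 48 hours without cells and added at 40%, both with and without palmitate, plus unstimulated splenocyte supernatant. Blocking residual lectin with methyl-α-D-mannopyranoside, matched across wells, should bring supernatant-only readings back towards medium if your supposition holds.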